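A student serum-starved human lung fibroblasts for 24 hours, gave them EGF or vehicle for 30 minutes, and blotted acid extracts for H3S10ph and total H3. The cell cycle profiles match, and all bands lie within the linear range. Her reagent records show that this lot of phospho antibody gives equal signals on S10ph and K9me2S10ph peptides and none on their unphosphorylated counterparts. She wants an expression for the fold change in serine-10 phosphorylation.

Let P be the fraction of H3 tails carrying S10ph alone, and D the fraction carrying both S10ph and dimethylated lysine 9. Considering these two forms, a lane with an amount L of H3 gives the signal

S = aL(P + tD),

where a is a detection constant and t is the antibody's relative response to the dimethylated form. The total H3 band gives H = bL, so division removes loading:

R = S/H = (a/b)(P + tD).

For many antibodies, t is near zero. An increase confined to D, as can occur in EGF-treated fibroblasts, then drops out, and a separate H3K9me2S10ph antibody is needed. Labs differ on which form rises, so anyone relying on that pattern should check both in their own cells.

Here, the equal peptide signals establish that t is about 1. R is therefore proportional to P + D, and the ordinary calculation holds:

Fold change = R / mean vehicle R.

She should calculate this for each replicate from her existing blots and report the mean and spread.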